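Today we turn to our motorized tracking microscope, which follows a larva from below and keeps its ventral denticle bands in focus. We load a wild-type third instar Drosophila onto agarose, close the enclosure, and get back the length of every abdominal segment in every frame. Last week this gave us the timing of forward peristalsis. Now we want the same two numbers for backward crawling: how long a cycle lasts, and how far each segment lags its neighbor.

You could leave the tracker running, but these larvae reverse less than 1% of the time, seldom for more than two waves. A poke wears off at once. You need a stimulus that travels with the animal, so tie a single filament of dental floss around its thorax and leave it there. That constriction brings on bouts of 3–10 backward waves.

Slide a loose loop over the head, stop ahead of the first abdominal denticle band, and tighten until it indents without cutting. The best tension is not established, so practice on spare larvae. Allow 30 seconds on 0.8% agarose, record for 1–2 minutes at 30 frames per second, and keep straight bouts of three or more waves.

The period is one over the dominant frequency in A7. Each segment's phase comes from its coherence with A7 at that frequency. Expect neighbors to differ by about a tenth of a cycle, much as in the isolated nervous system. Call this constriction-induced crawling, because spontaneous reversals may run at another speed.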